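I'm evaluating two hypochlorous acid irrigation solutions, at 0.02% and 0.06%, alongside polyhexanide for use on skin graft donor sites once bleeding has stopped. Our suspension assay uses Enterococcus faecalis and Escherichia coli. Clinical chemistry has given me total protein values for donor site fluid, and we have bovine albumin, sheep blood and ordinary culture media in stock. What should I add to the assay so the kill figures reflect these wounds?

Most people would match the protein value, usually by choosing the dirty load of albumin and erythrocytes. Yet equal protein does not mean equal chlorine demand, and that mixture can conceal a couple of logs of killing or more. Retreating to the clean load overestimates activity instead. Wound fluid carries degraded protein, which probably reacts with chlorine more readily than folded albumin.

Your media shelf has a better substitute. Dissolve 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride per litre, adjust to pH 7.2 and sterilize. Make your bacterial suspensions in it. Combine suspension, 3 g/L albumin and product at 1:1:8, letting the first two stand together for two minutes. The exposure then contains 2 g/L peptone and 0.3 g/L albumin, with no blood. Stop it with neutralizer at 1, 5 and 15 minutes, and keep clean and dirty arms as references.

Treat this as a lightly tested approximation of tenfold diluted acute exudate. If you can obtain donor site fluid, verify it by swapping filtered fluid for the albumin, with cells in standard diluent and a rinse that kills incompletely.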